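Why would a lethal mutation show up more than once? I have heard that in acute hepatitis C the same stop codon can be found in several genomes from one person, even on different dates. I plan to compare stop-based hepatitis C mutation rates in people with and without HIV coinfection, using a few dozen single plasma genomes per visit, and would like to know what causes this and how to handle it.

It does happen, though how commonly is unclear. With a few dozen genomes, normal polymerase errors almost never coincide if sites mutate at similar rates. One original mutation is thus the best explanation, although a hotspot or artifact is possible.

How the stop lasts is unsettled. Stop-bearing lineages can persist in dengue virus. In hepatitis C, intact genomes might supply the missing proteins, or a long-lived replication complex might keep releasing dead-end copies. Both would mean one mutation, and counting every copy would inflate the rate in that person's group.

Look for editing first, such as G-to-A changes at tryptophan codons. APOBEC3 creates the same stops independently in HIV-1 cellular DNA. That does not establish editing of hepatitis C in coinfected people, so screen both groups alike. Give any edited sites their own rate, and merge their repeats only if there is evidence of shared descent.

Then count each remaining stop once per person over all dates, divide by the stop-producing opportunities sequenced at those sites, and compare your groups on that rate, with the unmerged figures beside it.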